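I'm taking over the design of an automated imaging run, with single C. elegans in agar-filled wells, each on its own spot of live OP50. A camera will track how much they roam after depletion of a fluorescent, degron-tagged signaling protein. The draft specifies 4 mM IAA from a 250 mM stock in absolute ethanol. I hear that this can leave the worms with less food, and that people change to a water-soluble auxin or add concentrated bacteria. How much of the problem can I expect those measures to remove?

I can't promise a percentage. On plates at about 4 mM, OP50 grows noticeably better with water-dissolved potassium naphthaleneacetate (K-NAA) than with IAA or NAA from ethanol, but the size of that gap is uncertain. Using 1 mM K-NAA is my best opening bet, without guaranteeing control-level food. Concentrated bacteria are a remedy to try, and I'd have to see how well they work. Since roaming responds to food, I need to look at the spots in our wells at our dose.

I'll make the K-NAA at 250 mM in water, keep it at 4°C, and add 0.4 mL per 100 mL of agar at about 50°C. Plain wells will be its control.

I'll also fill wells with IAA and with matching ethanol. Scaling the stock's 100% ethanol by final over stock auxin concentration gives 0.4% for 1 mM and 1.6% for 4 mM. Everything gets seeded from one culture at one volume, and I'll compare spots before loading worms.

Then I'll track tagged and untagged animals in each condition. Better food doesn't ensure a clearer phenotype: K-NAA and IAA can disagree, and neither is always the more revealing. Unchanged roaming on K-NAA alone wouldn't convince me.

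To choose the dose, I'll measure fluorescence in the relevant cells at 0, 30, 60 and 120 minutes, subtracting background and scaling to the untreated mean. Untreated worms with and without the receptor will tell me how much protein is missing beforehand.

If only high-dose IAA does the job and its spots are thinner, I'll try equal amounts of concentrated OP50 in every well, and accept that condition only once food is comparable.

I'm changing the draft to 1 mM K-NAA with a side-by-side IAA pilot, and I'll quote no figure for the improvement.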